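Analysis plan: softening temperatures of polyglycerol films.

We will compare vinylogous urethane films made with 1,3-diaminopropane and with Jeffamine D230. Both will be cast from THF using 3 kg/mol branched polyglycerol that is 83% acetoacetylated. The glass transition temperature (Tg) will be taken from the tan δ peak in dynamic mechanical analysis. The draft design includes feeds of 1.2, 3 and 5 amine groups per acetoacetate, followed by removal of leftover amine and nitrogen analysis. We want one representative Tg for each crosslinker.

The primary comparison will use only the films made at 1.2 amine groups per acetoacetate. Averaging across feeds, or treating the highest feed as the most completely cured, would understate the Tg available from 1,3-diaminopropane (DAP). In these networks, DAP feeds of 2.4 or more lower Tg even after stripping, whereas Jeffamine gives a plateau. The change is in the material, so measuring it mechanically does not avoid it.

1. For each film, we will dissolve 83 mg of polymer in 9.6 mL of THF, giving 0.05 M acetoacetate.
2. The primary films will receive 0.6 diamine molecules per acetoacetate, or 0.288 mmol. For DAP, this is 24 µL in 288 µL of THF. The other feeds will be scaled from these amounts.
3. We will cast in 5 cm Teflon dishes, evaporate overnight at room temperature, and cure under vacuum for 1 hour at 85 °C.
4. DAP films will be stripped under vacuum at 150 °C for one fixed time between 15 and 60 minutes. Jeffamine films will be Soxhlet extracted with ethanol and dried.
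5. We will measure all tan δ peaks at the same frequency and heating rate.
6. Infrared spectra will be examined for the enamine bands at 1649 and 1597 cm⁻¹, and for the bands at 1739 and 1238 cm⁻¹ that accompany the fall in Tg.
7. Nitrogen content will not qualify a film for pooling. It stays near one nitrogen per acetoacetate throughout the fall, so it cannot establish full crosslinking.

We expect the Jeffamine network to soften roughly 50 to 70 °C below the best DAP network. We will plot the feeds of 3 and 5 separately and report each crosslinker's representative Tg from its 1.2 films.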